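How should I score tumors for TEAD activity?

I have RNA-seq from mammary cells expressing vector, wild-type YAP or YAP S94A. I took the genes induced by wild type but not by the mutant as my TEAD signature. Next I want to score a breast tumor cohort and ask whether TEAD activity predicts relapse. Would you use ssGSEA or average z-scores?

Either works, but fix the gene set first. S94A also impairs YAP's interaction with serum response factor, so your signature may include genes, such as IL6, that can rise when TEAD is lost.

Sequence vector and wild-type YAP cells with and without knockdown of all expressed TEADs, checking that CYR61 and ANKRD1 decline. For each clearly induced gene, calculate YAP minus vector in both backgrounds and divide the knockdown value by the control value. Keep genes near zero, provided the cells stay healthy. Until then, label your score "S94A-sensitive."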